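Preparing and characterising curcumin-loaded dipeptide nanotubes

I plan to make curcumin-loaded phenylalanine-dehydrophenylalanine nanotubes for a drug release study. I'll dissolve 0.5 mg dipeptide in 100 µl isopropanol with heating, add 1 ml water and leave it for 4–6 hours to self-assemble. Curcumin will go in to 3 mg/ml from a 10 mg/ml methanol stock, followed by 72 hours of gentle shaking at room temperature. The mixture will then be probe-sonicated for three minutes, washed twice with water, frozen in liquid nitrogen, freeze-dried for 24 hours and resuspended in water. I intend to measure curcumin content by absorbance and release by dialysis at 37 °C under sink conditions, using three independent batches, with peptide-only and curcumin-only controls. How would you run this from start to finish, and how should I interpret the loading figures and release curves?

Run the sequence as planned, protecting curcumin from light, sonicating in pulses on ice and processing both controls identically. Image the resuspended product by electron microscopy as routine characterisation. I would expect shorter tubes to survive, since aromatic stacking and hydrogen bonding make these assemblies robust, the loading mixture remains mostly water, and sonication mainly cuts their length.

Dissolve weighed powder in methanol and read it near 425 nm against standards, subtracting the peptide blank. Loading is curcumin mass divided by powder mass, while efficiency is curcumin recovered divided by the roughly 4.7 mg added. With only 0.5 mg peptide and a poorly soluble drug, some curcumin will precipitate and survive washing. Your curcumin-only control estimates this, so report loading as apparent if its recovery is substantial.

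Dialyse equal curcumin amounts into buffer containing about 0.5% Tween 80 and an antioxidant. Correct cumulative release for sampling, measure what remains, and report the mean and spread across batches. Release slower than the curcumin-only control supports retention by the tubes, whereas matching curves indicate that dissolution or membrane passage sets the rate.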